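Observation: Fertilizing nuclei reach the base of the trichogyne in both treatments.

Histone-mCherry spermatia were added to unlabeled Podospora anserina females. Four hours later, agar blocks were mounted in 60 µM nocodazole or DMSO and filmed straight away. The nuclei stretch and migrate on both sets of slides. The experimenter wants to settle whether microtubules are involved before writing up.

Most people would try doubling the dose, then declare migration microtubule-independent. Yet Podospora bundles can outlast even 175 µM and may still carry nuclei, while immediate depolymerization takes about 350 µM. Make a 33 mM DMSO stock and use 10.5 µL per mL of final medium, with 1.1% DMSO in controls. Using tubulin-GFP females, test roughly twofold steps from 30 to 350 µM, and score migration at the lowest dose that clears trichogyne bundles before filming starts. Other laboratories' results are mixed, so confirm clearance in your own cells.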